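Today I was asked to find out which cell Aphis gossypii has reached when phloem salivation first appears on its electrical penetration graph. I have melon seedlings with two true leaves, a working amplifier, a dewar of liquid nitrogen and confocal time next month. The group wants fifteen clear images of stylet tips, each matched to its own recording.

Everything depends on the stylets staying where they were. My instinct is to aim the nitrogen at the aphid, but that would probably wash it off, stylets and all. I will use the leaf as a shield. With the wire and leaf secured to one holder, I can turn the settled aphid upside down, watch for salivation and pour on the surface facing away from it. I should still lose half to two thirds of my attempts, so fifteen images means at least 30 to 45 freezes, with more for dissection mishaps.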